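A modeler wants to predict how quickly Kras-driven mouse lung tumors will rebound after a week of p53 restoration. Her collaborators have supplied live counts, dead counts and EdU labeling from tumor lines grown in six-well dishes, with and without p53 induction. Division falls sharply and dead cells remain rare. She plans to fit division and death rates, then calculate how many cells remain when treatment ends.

Survivors follow N = N₀exp[(b − d)t], with division rate b and death rate d. Shrinkage requires d > b. But dishes supply d on plastic, where such cells may only arrest, although p53 also triggers apoptosis in Matrigel and tumors. Her fit could therefore overpredict survivors.

It follows that she should measure death in intact 3D Matrigel cultures, comparing dead / (live + dead) and cleaved caspase-3 against vehicle after 72 hours. Findings differ between laboratories, so parallel monolayers must test the discrepancy. Gels match tumors only qualitatively, so calibrating d still requires tumors.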